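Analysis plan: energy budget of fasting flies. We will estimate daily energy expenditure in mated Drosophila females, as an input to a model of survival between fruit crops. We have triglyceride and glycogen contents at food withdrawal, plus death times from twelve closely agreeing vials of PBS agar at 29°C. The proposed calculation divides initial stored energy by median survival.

The denominator was measured on PBS, where flies can die before their reserves require it. Dividing all stored energy by that time could inflate expenditure, however well the vials agree.

1. Repeat the fast on the holidic diet's mineral base. Per litre, autoclave 20 g agar in 850 mL water, cool to 60°C, and add 100 mL sterile buffer containing 3 mL glacial acetic acid, 3 g KH₂PO₄ and 1 g NaHCO₃. From separate stocks, add 250 mg each of CaCl₂·6H₂O and MgSO₄, 25 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, 2.5 mg CuSO₄·5H₂O and 1 mg MnCl₂·4H₂O, then top up. Verify these recalled amounts beforehand.
2. Score deaths twice daily, allowing up to about ten days.
3. Run PBS, water agar and pH-matched mineral medium without acetic acid alongside, since the acid supplies a few calories.
4. Assay triglyceride and glycogen near death, and calculate expenditure as (initial energy − remaining energy) / elapsed time.

Evidence is too limited to support rescaling the existing times. The model will use the new estimate, labelled by medium, strain, sex and temperature.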